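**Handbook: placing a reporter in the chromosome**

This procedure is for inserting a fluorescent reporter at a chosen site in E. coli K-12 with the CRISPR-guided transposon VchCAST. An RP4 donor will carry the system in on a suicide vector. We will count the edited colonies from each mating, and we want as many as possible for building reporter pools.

1. Before increasing donors, put trbK inside the transposon, using promoter BBa_J23108 and a ribosome-binding site designed for 50,000 units in the De Novo DNA calculator. Ordinary vectors lack this block to repeated mating, so excess donors sharply deplete recoverable recipients and can reduce yield.
2. Mate on LB agar for 5 hours at 30°C, using up to ten donors per recipient. Within that range, trbK is known to improve VchCAST yield in E. coli.
3. Counterselect donors and record edited cells per mating, because a percentage of survivors hides lost recipients.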